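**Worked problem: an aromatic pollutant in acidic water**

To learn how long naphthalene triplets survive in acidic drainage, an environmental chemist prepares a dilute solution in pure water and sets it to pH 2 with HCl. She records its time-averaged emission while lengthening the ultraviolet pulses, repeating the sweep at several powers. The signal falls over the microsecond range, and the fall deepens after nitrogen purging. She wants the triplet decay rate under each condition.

An ordinary dark-state fit is appropriate. Acid without buffer causes trouble when excitation shifts a fluorophore between protonation forms of different brightness and the balance recovers slowly. This appears to happen at the carboxyl group of tryptophan, whose triplet is obscured by a microsecond brightening unless about 40 mM buffer is present. Naphthalene, however, is a hydrocarbon with no group that gains or loses a proton at this pH. There is no such exchange to accelerate, and the solution can stay as it is.

Assign the oxygen-sensitive fall to the triplet. For pulse width w, fit the normalised signal to

F(w) = 1 − A + A[1 − exp(−λw)]/(λw),

where A is the steady-state triplet fraction and λ is the relaxation rate. The build-up rate is then Aλ, and the desired decay rate is (1 − A)λ. This expression assumes roughly uniform illumination and full recovery between pulses. Fit all powers with one decay rate for each oxygen condition, adding a slower dark state if the longest pulses require it.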